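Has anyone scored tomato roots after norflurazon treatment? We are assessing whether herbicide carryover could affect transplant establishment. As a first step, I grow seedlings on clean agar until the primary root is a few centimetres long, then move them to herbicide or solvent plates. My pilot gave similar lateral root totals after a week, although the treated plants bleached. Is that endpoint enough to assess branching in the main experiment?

A single total could conceal a large effect. Norflurazon inhibits phytoene desaturase, as fluridone does. In Arabidopsis, transfer onto such an inhibitor increases lateral number along the root already formed, apparently through a passing surge of auxin, while the root formed afterwards branches much less. The sum can look normal. I cannot say that tomato behaves identically, so check in a small run first.

Scratch the plate at each root tip when you move the seedlings, then take pictures every day. Record emerged laterals and length on each side of the scratch, and compare each portion with the equivalent portion on solvent. Keep the older portion in the analysis, since that is where any stimulation should appear. Extra laterals there are a real increase, however stunted the root becomes.

Three to four days suits Arabidopsis, but let your own series set the tomato endpoint. If you find opposing changes, see whether fluridone reproduces them, which would support an effect through the shared enzyme. Your assessment should then report both changes.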